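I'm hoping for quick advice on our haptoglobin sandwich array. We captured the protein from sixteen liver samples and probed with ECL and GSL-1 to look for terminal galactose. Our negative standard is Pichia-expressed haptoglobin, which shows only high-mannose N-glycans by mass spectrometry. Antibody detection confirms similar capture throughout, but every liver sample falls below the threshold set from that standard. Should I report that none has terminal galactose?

The yeast standard stands out. High-mannose yeast protein can bind these lectins, even more strongly than galactosylated protein, so your threshold may conceal positives. Labs disagree on this, so check yours against buffer-only spots.

Make negatives from the liver protein, using β1-4-galactosidase for ECL and α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. Include mock digests, verify removal and recheck capture. Once the digested replicates read near buffer, set each cutoff at their mean plus three standard deviations. Call a sample positive only if it exceeds this and loses signal on digestion.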